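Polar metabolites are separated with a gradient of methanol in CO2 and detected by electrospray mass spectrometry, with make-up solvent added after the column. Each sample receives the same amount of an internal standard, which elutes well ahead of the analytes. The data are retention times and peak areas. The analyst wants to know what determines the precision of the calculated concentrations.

A hasty calculation would credit the standard with removing error when it may be adding some. Write each area as A = k × c × V × s, for response factor k, concentration c, injected volume V and spray efficiency s during that peak. Dividing analyte by standard cancels V but leaves s(analyte)/s(standard). For independent fluctuations, the remaining relative standard deviations combine as

RSD(ratio) ≈ √(RSD(analyte)² + RSD(standard)²).

The larger term dominates. In CO2-rich eluent the spray can pulse despite make-up flow, inflating the standard's term. Retention is settled upstream, so it gives no warning.

It follows that the standard should elute in more modifier. Scout to 50%, find the first analyte's elution composition after allowing for gradient delay, and start a few points lower, such as 10% for 14%.

The benefit has only preliminary support, so compare raw-area and ratio RSDs from about six spiked-matrix injections at this start and a lower one. Confirm that early analytes still separate. If the standard merges with the solvent front or worsens precision, choose one eluting among the analytes.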